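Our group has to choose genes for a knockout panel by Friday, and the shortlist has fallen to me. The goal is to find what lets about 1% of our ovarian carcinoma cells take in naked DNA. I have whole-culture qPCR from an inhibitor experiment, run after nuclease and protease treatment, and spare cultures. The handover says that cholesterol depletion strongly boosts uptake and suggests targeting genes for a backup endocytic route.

First I must establish whether drug-induced leakage is small compared with that 1%, because the whole shortlist depends on it. An inhibitor can suppress only those few cells but can injure all the rest, and the enzymes may leave the admitted DNA behind. The supposed backup route could simply be damaged membranes.

I will titrate the drugs on the spare cultures, with fluorescent DNA and an impermeant dye present together. I need the fraction normally internalizing DNA (f), the newly leaky fraction (d), and the probe brightness of leaky cells relative to competent ones (k). Leakage adds roughly kd/f to the treated-to-control ratio. At equal brightness, 3% leaky cells would triple the control signal even with uptake abolished, so good viability won't reassure me. Nor will doses borrowed from another line.

That estimate is untested, so I will also look for extra DNA-positive cells and fluorescence in unrelated channels. Then I will repeat the stripping and qPCR where kd/f is well below the drop I want to detect. A pathway's genes go on the list only if independent inhibitors reproducibly lower internalized DNA. The order may have to wait.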